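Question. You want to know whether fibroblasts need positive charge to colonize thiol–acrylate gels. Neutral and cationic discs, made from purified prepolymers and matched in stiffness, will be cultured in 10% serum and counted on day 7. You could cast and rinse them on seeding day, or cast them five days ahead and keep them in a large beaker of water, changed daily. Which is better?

Model answer. Stiffness is the usual worry, but it has been matched.

The schedules differ in how much of the casting mixture can leave before cells arrive. If leftovers from manufacture hinder cells, and the property under test offsets that hindrance, the property looks essential even when a clean material would work without it.

With glioblastoma cells, briefly rinsed thiol–acrylate gels suppress colonization despite purified prepolymers, probably through leachable residues, and high charge masks this. Fibroblasts may respond similarly, so fresh discs could suggest a false requirement for charge.

Choose the second schedule, which dialyzes the finished gels, and keep some fresh, rinsed discs of both formulations for comparison. Disinfect the dialyzed discs and half the rinsed ones in 70% ethanol for an hour. Wash everything three times in sterile PBS, equilibrate in medium and seed together, having confirmed that stiffness still matches. If neutral discs catch up after dialysis, the fibroblasts don't need a cationic network.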